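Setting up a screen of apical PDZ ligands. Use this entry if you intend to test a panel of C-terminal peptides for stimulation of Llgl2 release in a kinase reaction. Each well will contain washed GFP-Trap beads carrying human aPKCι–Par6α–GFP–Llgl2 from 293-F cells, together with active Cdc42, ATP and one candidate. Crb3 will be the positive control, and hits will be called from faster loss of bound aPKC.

The signal in each well is the sum of ligand-stimulated release and whatever ATP does unaided. With washed complex the unaided part dominates, removing about 80% of aPKC–Par6 in minutes even at 16 °C. Blanks then resemble the positive control, and real hits are missed.

To open up the assay window, preincubate the beads with 10 µM ADP in 10 mM MgCl2 at 16 °C. Then add 100 µM ATP, 1.4 µM Cdc42 Q61L, 100 µM GTPγS and peptide, using Crb3 at 100 µM. Expect little release with ATP alone and complete release with Cdc42 and Crb3 in roughly 15 minutes. ADP probably restores a slow nucleotide release step, but a hit demonstrates only dissociation.

Check one bead batch first, comparing mock and ADP treatment, each given ATP with and without Cdc42 and Crb3. Blot at 2.5 and 15 minutes. Omit loading if mock beads are already stable and responsive, and adjust ADP concentration or loading time if release remains fast. When ADP lowers the background and the positive control still releases, preload every well.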